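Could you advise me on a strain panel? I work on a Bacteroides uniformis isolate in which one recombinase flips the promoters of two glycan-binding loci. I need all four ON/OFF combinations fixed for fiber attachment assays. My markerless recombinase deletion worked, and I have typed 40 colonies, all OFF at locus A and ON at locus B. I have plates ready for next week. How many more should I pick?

Stop picking. Your deletants probably inherited the culture's dominant orientations, so hundreds more could look identical. Take one and give it back the recombinase, expressed from a replicating shuttle plasmid. This can remove the natural bias, letting a single parent yield even the rare combinations. That is not established for every recombinase, so check by PCR that both orientations of A and B become abundant. Then passage without antibiotic and type around 30 sensitive colonies initially. Plasmid loss locks each clone's new combination. Confirm that loss by PCR before your attachment assays.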